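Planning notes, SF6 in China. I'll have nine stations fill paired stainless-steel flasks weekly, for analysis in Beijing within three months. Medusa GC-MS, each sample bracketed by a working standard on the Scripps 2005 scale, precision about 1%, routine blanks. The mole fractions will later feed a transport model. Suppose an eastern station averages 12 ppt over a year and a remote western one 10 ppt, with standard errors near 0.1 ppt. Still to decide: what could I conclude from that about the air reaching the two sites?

Suppose I reported this contrast and it proved false. Bracketing standards only check the instrument, so I would look first at what happened in the flasks beforehand. Storage would have to add about 20% to eastern samples or remove about 17% from western ones. SF6 is exceptionally inert and keeps well in stainless steel, so changes of that size over three months are implausible. Leaks or contamination would tend to be erratic and show up as disagreement within pairs. The western value is also easy to check against the northern hemisphere background for that year.

Both flasks could, however, faithfully capture unrepresentative air, perhaps from leaking switchgear beside the eastern station. A few huge spikes would inflate the standard error beyond 0.1 ppt, so the excess must be fairly persistent. A steady nearby source remains possible and merits a look at the site and wind directions before modelling, but even then the air really would be enriched.

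The difference is 2 ppt with a standard error of about 0.14 ppt, far beyond the analytical precision of roughly 0.1 ppt per measurement, and any shared scale error largely cancels. I would conclude that the air sampled in the east carries about 20% more SF6 on average. Because SF6 is almost entirely man-made and has no meaningful regional sink, that indicates greater influence from upwind emissions, with the western site probably near background. The size and location of those emissions are questions for the transport model.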